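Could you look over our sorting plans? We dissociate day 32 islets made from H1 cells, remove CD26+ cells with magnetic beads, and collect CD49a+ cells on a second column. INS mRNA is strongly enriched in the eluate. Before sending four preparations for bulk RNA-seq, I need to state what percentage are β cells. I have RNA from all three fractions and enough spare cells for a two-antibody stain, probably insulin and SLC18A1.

Make somatostatin your second antibody. δ cells can be captured alongside β cells in this sort, sometimes making up around a sixth of the eluate. SLC18A1 would leave them unidentified, and strong INS enrichment cannot exclude them, so their transcripts could be credited to β cells. Labs differ on this carryover, so measure it in all four preparations.

1. Plate the cells sparsely, so neighbors do not look double-positive, and stain for insulin and somatostatin with DAPI.
2. Score several hundred cells per preparation as insulin-only, somatostatin-only, double-positive or double-negative.
3. Divide each count by all DAPI+ cells. Insulin-only estimates β purity, somatostatin-only gives δ carryover, and double-positive cells are polyhormonal.
4. Run INS, GCG and SST qPCR on your three fractions. An SST peak in the CD49a+ eluate supports co-purification.
5. If many cells are double-negative or GCG stays high, stain another aliquot for SLC18A1 and glucagon.

If carryover is substantial, describe the libraries as coming from β-enriched samples containing δ cells, and report both percentages.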